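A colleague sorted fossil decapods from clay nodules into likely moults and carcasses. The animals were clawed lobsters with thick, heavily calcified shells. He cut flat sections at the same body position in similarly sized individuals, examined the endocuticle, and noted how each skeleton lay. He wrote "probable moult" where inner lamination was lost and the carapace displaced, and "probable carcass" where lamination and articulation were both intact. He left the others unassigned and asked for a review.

The question for a reviewer is whether lamination has been applied to a suitable animal. It misleads in thin-shelled prawns, whose cast shells can remain as finely layered as their corpses, possibly because they resorb less before shedding. For those animals, intact layering would not earn even a provisional carcass label, and one would turn to muscle wherever it is routinely preserved.

These specimens, however, are heavily calcified lobsters, the kind of animal for which the criterion was developed. The objection from prawns gives no reason to discard it here. His sections also avoid the uneven breaks and separated layers that make fracture surfaces hard to read, and he has required the arrangement of the skeleton to agree with the cuticle.

The sorting can go ahead as he has done it. He should keep the word "probable", since the evidence behind the lobster criterion is modest, and list the observations supporting each entry. Any specimen that later turns up with muscle would offer a useful independent check.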